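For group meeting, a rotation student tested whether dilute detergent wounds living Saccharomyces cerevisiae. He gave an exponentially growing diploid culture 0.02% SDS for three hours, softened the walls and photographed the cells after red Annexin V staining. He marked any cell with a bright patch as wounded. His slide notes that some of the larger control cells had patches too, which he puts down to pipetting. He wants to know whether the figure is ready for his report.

The patches on the larger control cells are the clue. Large cells tend to be mothers, and mothers carry bud scars, where phosphatidylserine can be exposed with no treatment at all. With around half of an exponential culture scarred, the figure may be counting many old division sites as injuries. Taking away the control percentage would not rescue it, since a scarred cell can be wounded too, and SDS may change how common mothers are.

He should redo it with the scars made visible:

1. Split a culture into mock and 0.02% SDS flasks for three hours in rich medium.
2. Treat both with Zymolyase 100T, at about 50 µg/ml in buffered 1.2 M sorbitol, for 60–90 minutes at room temperature. Shorten this if scars vanish, or extend it if Annexin V cannot get in.
3. Follow 20 minutes of red Annexin V with Calcofluor white, and photograph both signals from the top of each cell to the bottom.
4. Cross off patches lying on chitin rings. Leave patches on chitin spots in the count, because wounds attract chitin as well. Shape is what identifies a scar.
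5. Plot 100 × (cells with any patch outside a scar) / (all cells scored) for each flask, showing lysed or wholly stained cells separately.

The scar explanation rests on sparse evidence, but his images will test it. Control patches should mostly fall on rings, and those gained in SDS should fall on spots.

A second panel should show DAPI entry into undigested cells after 15 minutes in plain medium, SDS, 20 mM EGTA, and SDS with EGTA. Repair seems fast enough to keep dye out of most wounded cells until calcium is chelated. A severalfold rise unique to the combination would support brief permeabilization, with the caveat that EGTA may add to the cells' sensitivity.

He should also change the first panel's label from "wounded" to "phosphatidylserine exposed outside scars."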